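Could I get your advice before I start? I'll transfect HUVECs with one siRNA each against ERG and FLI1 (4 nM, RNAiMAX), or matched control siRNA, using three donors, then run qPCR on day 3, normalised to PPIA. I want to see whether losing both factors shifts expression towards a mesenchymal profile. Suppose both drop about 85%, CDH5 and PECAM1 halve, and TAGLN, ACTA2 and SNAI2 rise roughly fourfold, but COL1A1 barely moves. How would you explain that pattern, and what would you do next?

ERG and FLI1 help maintain endothelial genes and restrain mesenchymal ones, so losing both should lower CDH5 and PECAM1 fairly promptly and allow SNAI2, TAGLN and ACTA2 to rise. COL1A1 need not follow on the same schedule. Substantial collagen expression often takes longer or needs additional TGF-β signalling, and the FGF in many endothelial media opposes it. Three days, part of which is spent clearing existing protein, is early.

The main alternative is an off-target effect, because each gene has only one siRNA and all three donors would share any sequence-specific artefact. That could plausibly distort one marker. To explain the whole result, though, it would have to move five genes in the directions predicted from losing these factors. At 4 nM, with 85% knockdown and a matched control, the intended mechanism is much likelier.

A shift in PPIA is also a poor explanation, since it would push every normalised value the same way, whereas yours rise, fall and stay level. Differences in confluence could contribute to TAGLN and ACTA2 changes, so photograph the wells at harvest, but I would only give that much weight if the knockdown cultures were obviously sparse.

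I would go ahead, and read that pattern as an early, partial endothelial-to-mesenchymal shift in expression, without a collagen-producing programme at day 3. Next, confirm it with a second independent siRNA pair, and include single knockdowns to see what each factor contributes. Extend to about day 7, retransfecting to maintain knockdown, with and without TGF-β2, and measure COL1A1 alongside FN1 and COL3A1. A rise with time alone would indicate a delay, while a rise only with TGF-β2 would indicate a missing signal. Finally, co-stain VE-cadherin with SM22α or α-SMA to see whether the same cells lose endothelial protein and gain mesenchymal protein.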